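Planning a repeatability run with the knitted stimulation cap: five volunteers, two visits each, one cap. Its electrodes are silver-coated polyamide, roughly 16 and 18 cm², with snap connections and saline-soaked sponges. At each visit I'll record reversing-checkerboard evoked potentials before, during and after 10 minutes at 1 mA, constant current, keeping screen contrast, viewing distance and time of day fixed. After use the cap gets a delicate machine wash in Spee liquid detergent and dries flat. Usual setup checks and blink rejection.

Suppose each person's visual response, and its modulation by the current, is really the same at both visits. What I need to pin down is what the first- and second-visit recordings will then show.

The silver on polyamide is a thin coating, and washing gradually abrades and tarnishes it. With one cap and ten sessions, it will have had at most nine delicate washes before the last recording, so second visits will use slightly more worn electrodes.

For that to matter, the textile's resistance would have to become comparable with the rest of the circuit. Conductive fabric of this size has a resistance of roughly ohms to tens of ohms, against roughly kilohms for the sponge and skin. Even a severalfold rise would add little. The stimulator holds 1 mA regardless, with an extra 100 Ω costing only 0.1 V, and the saline sponges spread the current over small worn patches. Recording is similarly tolerant, because the amplifier's input impedance is far above the contact impedance. It would take near loss of continuity to change things, which is unlikely after so few gentle washes and would show in the setup checks.

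The two visits should therefore show the same evoked waveform, P100 latency and amplitude, and the same modulation during and after stimulation, within ordinary scatter from cap placement, attention and residual EEG noise. Latency should agree most closely, typically within a few milliseconds. Amplitude will vary more, and the modulation most in relative terms, as it is a difference between two noisy measurements. No systematic shift between visits is expected, so the run can go ahead as planned.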